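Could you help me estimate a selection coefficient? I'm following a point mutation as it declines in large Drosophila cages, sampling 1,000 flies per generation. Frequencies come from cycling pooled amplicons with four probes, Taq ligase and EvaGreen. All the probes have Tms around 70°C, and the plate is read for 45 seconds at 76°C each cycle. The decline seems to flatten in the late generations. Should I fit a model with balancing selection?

Check whether that plateau is your assay's floor before modelling it. Ligase appears to keep joining probes during the plate read, even above their Tms. The resulting background mimics a persistent allele and makes selection against it look weaker.

1. Reduce the read to your cycler's reliable minimum, trying 15–30 seconds. Ten surplus seconds may triple your limits, although evidence for that magnitude is slim.
2. Redesign one probe on each strand for a Tm of 65–67°C.
3. Under both old and new conditions, run standards plus about 25 samples from mutation-free flies. Fit Ct = a + b × log10(frequency), and take the mutation-free mean m and standard deviation s. Compute 10^((m − k × s − a)/b), using k = 3 for detection and k = 10 for quantification. Linearity alone will not expose background.
4. Remeasure your stored DNA under the conditions with the lowest limits, and treat values below quantification as censored when fitting selection.

If the plateau drops with the limits, it was technical. If it stays well above them, balancing selection deserves a test.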